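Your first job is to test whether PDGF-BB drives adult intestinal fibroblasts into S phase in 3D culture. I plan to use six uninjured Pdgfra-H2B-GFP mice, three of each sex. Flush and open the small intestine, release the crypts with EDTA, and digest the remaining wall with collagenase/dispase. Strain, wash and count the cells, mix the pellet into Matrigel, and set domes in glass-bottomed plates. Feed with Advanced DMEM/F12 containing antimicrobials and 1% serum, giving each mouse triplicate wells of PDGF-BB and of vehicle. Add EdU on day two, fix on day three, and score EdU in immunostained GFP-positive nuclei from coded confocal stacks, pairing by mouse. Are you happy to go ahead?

Starting with the cells, the digest will contain muscle, immune and residual epithelial cells, but scoring GFP-positive nuclei largely deals with that. The reporter disrupts one Pdgfra copy, yet both arms share the genotype and PDGF-BB also signals through the beta receptor. Persistent H2B-GFP is helpful over three days, and immunostaining covers the fluorescence lost during copper click chemistry. Growth factors in Matrigel and serum could raise the baseline, but the paired vehicle wells account for them.

Where the fibroblasts end up worries me more. Cells can settle before the gel sets or migrate down afterwards, then spread on the glass. That stiff surface favours proliferation, and those cells may respond quite differently from cells surrounded by soft matrix. Because PDGF-BB also promotes migration, it could change the share that reaches the glass, raising the EdU fraction through location alone.

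Fixation could then compound this. You have not named the fixative, but ordinary paraformaldehyde, especially with cold washes, can soften or dissolve Matrigel. Embedded cells may wash away during the click reaction and staining, while those attached to the glass remain. You could obtain excellent stacks and a convincing difference from what is effectively a monolayer, and coding the images would not reveal it.

I would go ahead with two precautions. First, set the domes on a thin, pre-gelled, cell-free Matrigel layer and score only nuclei clearly above the glass, using a height cutoff fixed beforehand. Second, fix with warm paraformaldehyde containing roughly 0.1% glutaraldehyde and quench afterwards, checking on spare domes that the live GFP nuclei are retained and that both stains work at depth. I am fairly sure these risks are real, though their size will depend on your gel and handling. With them controlled, the comparison should fairly test S-phase entry in 3D.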